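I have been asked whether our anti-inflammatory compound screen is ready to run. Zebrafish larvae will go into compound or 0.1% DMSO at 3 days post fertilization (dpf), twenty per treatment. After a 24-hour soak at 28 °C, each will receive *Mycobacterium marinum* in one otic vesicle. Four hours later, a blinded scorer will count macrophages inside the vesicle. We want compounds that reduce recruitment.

The soak catches my attention, because it makes the animals older before a measurement that requires cells to get into an enclosed space. If access falls with age, such a tally drops even when plenty of cells make the journey.

Adding up the days, we would inject at 4 dpf. Interior counts work at 3 dpf, but a day later macrophages enter the vesicle less readily and accumulate in the tissue around it. I can't put a number on that, since the evidence is qualitative. Our DMSO controls could nevertheless score so low that an inhibitor has almost nothing left to reduce, and we would discard useful compounds as inactive.

So the plan needs a change. The simplest is to start the soak at 2 dpf and inject at 3 dpf, keeping the interior count. If the younger fish can't tolerate the compounds, I'll stay at 4 dpf and add the macrophages in a band around the vesicle to those inside. That requires a pilot to find how far from the wall the density in infected wild types falls to that in mock-injected ones. I'll lock the band at that width before screening, and give each treatment its own mock group to subtract.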